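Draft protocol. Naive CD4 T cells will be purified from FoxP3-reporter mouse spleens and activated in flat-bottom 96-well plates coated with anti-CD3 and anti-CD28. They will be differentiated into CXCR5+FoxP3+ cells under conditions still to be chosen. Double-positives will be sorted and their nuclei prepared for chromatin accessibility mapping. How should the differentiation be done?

Comments: A target with two defining markers invites a separate treatment for each. But treatments that favour one marker can oppose the other, so first ask whether a single condition already supports both.

Here the tempting choices are IL-2 for FoxP3, and IL-6, IL-21 or anti-IL-2 for CXCR5. The first suppresses CXCR5, and the others erode culture-induced FoxP3. (Tregs from immunised mice tolerate IL-6 and IL-21, but are not your material.) Since reporters can outlast the protein, you could even map cells that have already lost FoxP3. TGF-β induces both markers when the cells' own IL-2 is left alone, so proceed as follows.

1. Coat with 2 µg/mL of each activating antibody, and seed 4×10⁴ cells in 200 µL complete RPMI per well.
2. Immediately add TGF-β, anti-IFN-γ and anti-IL-4, titrating from 5 ng/mL TGF-β and 10 µg/mL of each antibody.
3. Culture for 3.5 days without replating or further additions, using more wells if you need more nuclei.
4. Sort the double-positives, expecting roughly 40% or more, and verify FoxP3 in an aliquot by intracellular staining.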